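If you measure bacterial films for a living, you expect a darker dye extract to mean a more heavily stained film. But some treated films cling to their crystal violet during the ethanol step. Their extract looks just like the control's, while the difference stays on the glass.

People who load tiny membrane vesicles with fluorescent cargo get caught too. One hard spin to remove free cargo can wipe out almost all the signal from a small preparation, probably through poor vesicle recovery. In each case, a handling step decides how much of the target the instrument ever sees.

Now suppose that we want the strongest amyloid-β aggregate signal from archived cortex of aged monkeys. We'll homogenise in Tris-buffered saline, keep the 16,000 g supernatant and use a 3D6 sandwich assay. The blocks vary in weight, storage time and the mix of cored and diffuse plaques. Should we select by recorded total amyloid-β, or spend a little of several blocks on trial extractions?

Think of cores as the dye on the glass, plentiful but mostly left behind. And as with the vesicles, a harder spin could remove the very particles carrying our signal. Selecting by totals might therefore make us pass over our best block.

We have reason to suspect this from old mice. There, a fast-aggregating line with loose plaques wins at 16,000 g, although it has less total peptide and fewer small oligomers. Its plaques probably disperse during homogenisation. At 100,000 g, it loses to the dense-plaque lines.

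Monkeys may differ, so take the second route. Include diffuse-rich and core-rich blocks, homogenise identically at 1:5, and assay dilutions after both forces to see how much sediments. Then select on the 16,000 g yield, and don't clarify that extract any further.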